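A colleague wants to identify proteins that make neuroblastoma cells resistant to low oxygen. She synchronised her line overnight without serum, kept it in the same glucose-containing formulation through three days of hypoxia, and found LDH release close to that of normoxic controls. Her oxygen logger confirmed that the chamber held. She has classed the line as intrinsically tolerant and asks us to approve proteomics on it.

Repeat the exposure using unstarved cells and deoxygenated medium with 10% serum before funding proteomics. Starvation itself may have produced the tolerance, probably by sparing ATP otherwise used for translation, so she risks profiling an effect of her medium.

She should run serum-free and normoxic wells alongside, reading blank-corrected LDH daily for three days. Damage that appears with serum and is prevented by 5 µg/mL cycloheximide would undermine her classification. The comparison is essential, since this behaviour is documented in one line and reverses in some non-neuronal tumour lines.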